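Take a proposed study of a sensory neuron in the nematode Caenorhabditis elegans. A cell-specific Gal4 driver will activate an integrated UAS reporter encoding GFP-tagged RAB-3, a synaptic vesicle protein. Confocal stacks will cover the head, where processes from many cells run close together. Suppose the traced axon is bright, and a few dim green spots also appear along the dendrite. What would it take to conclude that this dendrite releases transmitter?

Start from what the detector collects. At any position, the contributions add up:

Measured green = driver-independent signal + driven signal in other cells + driven signal in the target.

The last term includes both marker at release sites and marker that has merely spilled into the dendrite. One image cannot separate these terms, and repeating the cross reproduces them all.

The ambiguity is real in adult Drosophila, where a UAS-DenMark, UAS-synaptotagmin-eGFP stock, which marks dendrites and vesicles, stains the brain's subesophageal zone green with different taste projection neuron drivers, whether the cells have dendrites or terminals there. That does not establish anything about this worm reporter, but comparable staining would make an ordinary dendrite look presynaptic. Therefore, remove the terms in turn.

1. Removing Gal4 leaves only the first term. Image several reporter-only worms beside the experimental animals, with the same reporter copy number, preparation and settings. Worms without the reporter cannot serve, because they cannot reveal unwanted GFP.

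2. That term varies with animal and position. Treat any matching pattern as background, and retain only spots clearly above the control range at the same place, or try another reporter. Blank controls eliminate this term alone, so continue either way.

3. The second term belongs to neighbors. The first thing to try is a membrane label in a separate color, preferably confined to one cell. Require the spots to follow its dendrite in single optical sections, since projections merge different depths.

4. Spilled marker also lies inside the right cell. To distinguish it, see whether an independent release-site protein, such as tagged ELKS-1, marks the same stretch. Give that reporter its own driverless control.

The strong signal on the traced axon does not depend on the dim spots, so report it as output now. Mention the dendritic green, and call it evidence of output only after it passes steps 3 and 4.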